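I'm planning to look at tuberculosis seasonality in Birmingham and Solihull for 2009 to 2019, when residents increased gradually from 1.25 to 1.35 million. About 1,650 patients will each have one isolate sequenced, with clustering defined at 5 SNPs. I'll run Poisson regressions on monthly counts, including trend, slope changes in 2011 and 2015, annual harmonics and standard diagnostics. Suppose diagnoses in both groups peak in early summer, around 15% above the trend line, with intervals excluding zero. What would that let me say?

You are modelling counts without a population offset, so growth in the number of residents is folded into the fitted trend. Going from 1.25 to 1.35 million is an 8% rise over the decade, or roughly 0.8% a year. That would make a per-person decline look slightly shallower, but steady growth is absorbed by your trend term and creates no sharp bend in 2011 or 2015. It also cannot produce a rise and fall that repeats every twelve months. An offset would leave your seasonal estimate essentially unchanged.

You could therefore say that diagnoses of culture-positive tuberculosis in Birmingham and Solihull are seasonal, peaking in early summer at about 15% above trend, in both clustered and non-clustered patients. With roughly 13 diagnoses a month overall, that is about two extra a month at the peak. Report the amplitude and peak month for each group with their intervals.

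The shared peak also tells you that seasonality extends beyond patients with an identified local link, to the group more likely to have reactivated or imported infection. That fits a common influence on progression to disease or on seeking care. Since infection precedes diagnosis by months to years, the peak describes when patients are diagnosed, and the supported conclusion is a modest early-summer excess in both groups.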